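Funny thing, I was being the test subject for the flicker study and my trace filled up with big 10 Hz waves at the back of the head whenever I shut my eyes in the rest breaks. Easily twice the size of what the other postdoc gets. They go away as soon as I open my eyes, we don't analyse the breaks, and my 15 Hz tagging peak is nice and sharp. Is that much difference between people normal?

Yes, that's completely normal. You're seeing your alpha rhythm, which is typically around 10 Hz, is largest over the back of the head, and grows when you close your eyes and drops away when you open them. A twofold difference between two healthy adults is unremarkable. Some people have alpha you can spot from across the room, while others show hardly any.

Its size is a stable, strongly heritable trait. It depends partly on how much cortex oscillates in step, and partly on anatomy, such as skull thickness and how the folds of your visual cortex are oriented relative to the electrodes. Big alpha doesn't mean that your brain is working any better or worse than the other postdoc's. If you were comparing spectra, the contrast would look even more dramatic, because twice the amplitude gives four times the power.

There's nothing to fix for the study, either. The waves appear in breaks that you don't analyse, and your 15 Hz tag is clear of both the alpha peak and its harmonic near 20 Hz. A sharp tagging peak is just what you want from a pilot run, so carry on as planned. Expect a similar spread among your participants, and bear in mind that the tagged response will also vary a good deal in size from person to person.

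You're also a handy person to have around for demonstrations and equipment checks. Ten seconds with your eyes shut will show a new student what real EEG looks like and confirm that the posterior channels are picking up brain activity.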